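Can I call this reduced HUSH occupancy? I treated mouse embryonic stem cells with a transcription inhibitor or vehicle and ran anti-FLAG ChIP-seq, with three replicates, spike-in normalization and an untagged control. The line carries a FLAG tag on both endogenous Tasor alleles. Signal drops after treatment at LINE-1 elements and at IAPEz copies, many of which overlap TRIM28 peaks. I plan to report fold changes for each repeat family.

Best answer: ChIP-seq reports where the immunoprecipitated protein sits, whichever complex brought it there. Whether you can name a complex therefore depends on which subunit you pulled down.

This causes trouble when people follow HUSH through MPP8. That protein also binds independently of HUSH, especially at TRIM28-bound LTR elements, where its signal can climb even as the complex departs. Such experiments need TASOR measured in every condition, with the MPP8 changes separated by TRIM28 occupancy.

Your tag is on endogenous TASOR, so you have already measured the defining subunit in both treated and vehicle cells. Extra MPP8 arriving with TRIM28 would contribute nothing to your FLAG signal, and the overlap with TRIM28 peaks does not alter the interpretation.

Go ahead as planned. Call peaks against the untagged control, calculate log2(inhibitor/vehicle) from the spike-in-normalized signal, and show each repeat family with its variation across replicates. If the drop is reproducible, you can report reduced HUSH occupancy at both LINE-1 and IAPEz elements.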